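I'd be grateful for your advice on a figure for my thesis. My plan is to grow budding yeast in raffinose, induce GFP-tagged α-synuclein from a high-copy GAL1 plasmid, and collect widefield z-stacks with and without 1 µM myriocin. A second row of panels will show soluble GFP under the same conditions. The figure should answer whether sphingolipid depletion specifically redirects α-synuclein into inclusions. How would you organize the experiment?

Give the figure a third row showing GFP with a short plasma membrane anchor. This matters more than any imaging setting. Under your conditions, expect α-synuclein inclusions in about four cells out of five while soluble GFP stays diffuse. That looks specific, but anchored GFP also forms inclusions in most treated cells, with no α-synuclein present. A general fault in plasma membrane protein trafficking is the probable cause.

1. Build the control by adding the last nine residues of Ste18 or Ras2 to the C terminus of GFP. Use the same vector and promoter as for α-synuclein.
2. Keep soluble GFP, which still controls for GFP expression itself. Carry empty vector too, since myriocin slows growth on its own.
3. Split each culture between 1 µM myriocin and solvent, and induce with galactose. Check by anti-GFP immunoblot that the three proteins reach similar levels.
4. Image after 6 hours of induction. Look first at untreated anchored GFP, which should outline the plasma membrane. If it doesn't, fix the construct before interpreting the treated cells.
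5. Count fluorescent cells with cytoplasmic inclusions, using one scoring rule throughout. Plot treated and untreated percentages side by side for all three proteins.
6. If you also want to discuss toxicity, spot tenfold dilutions of all four strains on galactose plates with and without drug, and score them after 3 days at 30°C. Reach that verdict separately from the imaging.

Should you move to a low-expression vector, keep the third row, because how anchored GFP behaves at low levels is still an open question.

If anchored GFP stays at the membrane under myriocin while α-synuclein relocates, you have a better case for specificity. If both form inclusions to a similar degree, as you should expect here, write that myriocin causes inclusions of both proteins and leave "specifically" out of the legend.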